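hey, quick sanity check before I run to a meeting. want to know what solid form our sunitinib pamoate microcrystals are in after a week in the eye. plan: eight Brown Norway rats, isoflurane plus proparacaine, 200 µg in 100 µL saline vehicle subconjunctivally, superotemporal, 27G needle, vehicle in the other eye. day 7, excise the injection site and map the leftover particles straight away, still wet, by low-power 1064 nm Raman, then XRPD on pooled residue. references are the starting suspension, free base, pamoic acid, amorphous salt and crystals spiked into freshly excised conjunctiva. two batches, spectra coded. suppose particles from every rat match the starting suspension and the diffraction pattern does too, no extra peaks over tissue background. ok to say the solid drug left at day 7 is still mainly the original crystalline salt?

What matters most is whether a particle could change form between leaving the rat and being measured. After a week in warm tissue fluid, it might have become a hydrate that reverts on drying, or an amorphous solid that crystallises during recovery. Either could make altered material look like the original. However, you map it immediately and while wet, so it has little opportunity to revert. Low-power 1064 nm excitation also limits heating, photochemistry and sunitinib's fluorescence. The pooled residue gets more handling before XRPD, but the Raman result has already been recorded by then.

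During the week itself, the salt could disproportionate to free base, or dissolve and precipitate as something else. Your free base, pamoic acid and amorphous references cover the obvious products, while a new polymorph or hydrate should generally shift or add diffraction peaks. The starting suspension is the right comparator because it includes any change caused by the vehicle, and the spiked conjunctiva shows how unchanged crystals look against tissue.

Amorphous material could escape notice in XRPD, since its halo would merge with the tissue background. If it made up most of the deposit, though, the Raman spectra should move towards your amorphous reference. A thin altered surface layer or a minor second phase could escape both methods, but the word "mainly" allows for that. Pooling could conceal an unusual animal, and mapping samples only some particles, yet you have Raman from every rat and diffraction from the bulk, so each covers the other's gap. Drug that has dissolved and cleared is invisible to both, but your claim concerns only the solid that remains.

So yes, go ahead as planned. If the results come out as you describe, I would be confident in saying that the solid drug remaining at the injection site on day 7 is still mainly the original crystalline salt. The risk that handling has concealed a major change of form looks low.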